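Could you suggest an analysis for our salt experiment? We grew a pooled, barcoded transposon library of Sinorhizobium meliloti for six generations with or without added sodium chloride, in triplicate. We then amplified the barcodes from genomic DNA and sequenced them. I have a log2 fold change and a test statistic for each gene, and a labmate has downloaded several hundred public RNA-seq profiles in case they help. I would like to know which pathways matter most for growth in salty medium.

Counts like yours arise as mutants multiply at different rates, making their barcodes more or less common in the pool. Each fold change therefore measures how disrupting a gene affects growth in salt.

A similar table from RNA-seq would need extra thought. Some bacterial genes swing widely in expression under almost any treatment, while others barely move, so enrichment tends to reward the habitual movers. The remedy there is to estimate this transcriptional plasticity from a diverse compendium and regress it out of the fold changes. Your reads came from genomic DNA, so a transcript's customary range does not set the scale of your measurement. You can leave the downloaded profiles aside.

I would follow the normal fitness workflow:

1. Exclude poorly represented mutants, since their ratios are noisy.
2. Check that independent insertions in each gene agree.
3. Order genes by the signed statistic for salt versus control, and test pathways for enrichment.
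4. Grow a few leading mutants individually, and complement them to rule out effects on downstream genes.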